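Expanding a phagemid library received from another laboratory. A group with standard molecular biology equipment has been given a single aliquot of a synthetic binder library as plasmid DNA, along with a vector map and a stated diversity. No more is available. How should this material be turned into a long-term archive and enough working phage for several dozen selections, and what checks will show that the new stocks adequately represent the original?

Electroporate the DNA into a high-efficiency F-positive strain and make both archive and phage from that single expansion, since each regrowth adds bias. Check the map first: an amber stop before gene III requires a suppressor such as TG1.

- Reserve a quarter of the DNA. Test 10 ng, then scale up to at least ten times the stated diversity in transformants, if feasible. Threefold coverage captures about 95% of an even library.
- Spread on large 2xYT plates with the vector's antibiotic and 2% glucose, alongside dilutions for counting. Grow overnight at 30°C.
- Scrape, pool and store in 20% glycerol at -80°C, with viable cells exceeding diversity tenfold per aliquot. Maxiprep a portion as backup.
- Grow one whole aliquot from OD600 0.1 to 0.5 and infect with helper at 10 to 20 per cell. After an hour, transfer to glucose-free medium with both antibiotics for overnight growth at 30°C.
- PEG-precipitate twice and freeze single-use aliquots in 15% glycerol, each containing 100 to 1,000 times the diversity.

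If you use a gene III-deleted helper and the library titers several logs below the parent vector, harmful variants may be reinfecting the culture, though that cause is unproven. Try electroporating the maxiprep, at the same coverage, into F-negative cells such as DH5alpha, which resist infection and must already carry the helper genome.

Deep-sequence the original DNA and new phage together, comparing reading frames, loop lengths, residue frequencies and dominant clones. Confirm display by anti-tag western. Sanger sequencing 96 clones is a cheaper check for gross problems. Either way, your transformant count is the main evidence for coverage, because sequencing samples little of a large library.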